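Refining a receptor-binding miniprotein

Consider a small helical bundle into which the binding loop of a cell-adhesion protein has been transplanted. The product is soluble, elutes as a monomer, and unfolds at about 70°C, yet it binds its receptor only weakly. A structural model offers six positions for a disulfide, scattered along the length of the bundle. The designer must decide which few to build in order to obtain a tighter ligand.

A quick shortlist of sites beside the loop could miss the tightest ligand. Thermal stability does not guarantee correct helix alignment, and linking stiff helices far from their loop can improve affinity over tenfold, outdoing nearer links. Build one scaffold-only disulfide across the far ends of the loop-bearing helices, one near the graft junctions, and one from the loop to the remaining helix. Measure each monomer against the parent, and choose by KD and off-rate. Evidence for remote sites remains slight, so presume neither that they will win nor that they are neutral.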